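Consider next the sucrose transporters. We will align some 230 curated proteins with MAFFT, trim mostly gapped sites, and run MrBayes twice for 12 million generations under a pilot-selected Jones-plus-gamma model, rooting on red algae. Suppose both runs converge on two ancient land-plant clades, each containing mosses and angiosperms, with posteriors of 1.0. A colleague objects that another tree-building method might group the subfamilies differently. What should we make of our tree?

If this tree were wrong despite convergence and maximal support, the fault would lie in something both runs shared, namely the alignment, model or outgroup.

The choice of Bayesian inference is a weak candidate. Maximum likelihood with the same alignment and model uses the same likelihood function, and with diffuse priors it usually recovers the same strongly supported splits. Posteriors can be overconfident, and short branches may rearrange, but overturning two major clades would require their separating signal to be marginal. Disagreement from parsimony or simple distance methods would carry less weight at this depth.

The distant red algal outgroup is a more plausible blind spot, because compositional differences or saturation could misplace the root in both runs. However, it would have to attach inside one of the two groups to disrupt that clade. Even then, having mosses and angiosperms on both sides of the split would remain hard to explain without an ancient duplication.

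The tree should therefore be accepted as good evidence for two transporter lineages that predate the divergence of mosses and vascular plants, with less confidence in the exact root and short internal branches. A bootstrapped maximum-likelihood analysis would answer the colleague cheaply and will most likely recover both clades.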